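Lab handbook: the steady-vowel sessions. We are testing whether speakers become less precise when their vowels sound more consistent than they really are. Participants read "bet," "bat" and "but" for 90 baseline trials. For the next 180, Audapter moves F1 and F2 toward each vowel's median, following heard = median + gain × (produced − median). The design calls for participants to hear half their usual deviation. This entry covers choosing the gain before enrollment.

Natural deviations are so small that tracking and filtering errors can dominate once you shrink them. Even gain 0 may leave about half.

1. Pilot gain 0, recording microphone and headphones, because logs show only requested shifts.
2. Track both independently offline over matching windows, so they are comparable.
3. Divide mean heard by mean produced distance from the baseline median, in cents. This gives each speaker's delivered ratio.
4. Raise the gain only if that ratio falls clearly below 0.5. Evidence covers one implementation and no intermediate gains, so measure again after adjusting.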